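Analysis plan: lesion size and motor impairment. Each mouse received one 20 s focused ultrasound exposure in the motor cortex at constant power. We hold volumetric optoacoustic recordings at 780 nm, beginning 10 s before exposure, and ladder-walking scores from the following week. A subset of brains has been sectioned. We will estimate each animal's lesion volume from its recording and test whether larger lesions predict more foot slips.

Volumes will be derived from interrupted heating curves. Coagulating brain can lose signal during exposure, probably because increased scattering keeps light out. Thresholding signal gain could therefore omit the most damaged tissue and distort the regression.

We will normalize each voxel's signal S to its baseline median B as (S − B)/B, excluding voxels that decline from the outset. Traces will be averaged in 0.25 mm shells of r = √(x² + y² + (z/h)²) around the focus, with z along the beam and h the axial-to-lateral focal width ratio.

Using sonication frames only, we will fit A(1 − exp(−t/τ)). A shell counts as lesioned if it rises above noise, its rise is interrupted, and R² < 0.95. Evaluating (4/3)πhr³ at both edges of the outermost such shell gives a volume range. Foot slips will be regressed on the midpoints, then on each bound as a sensitivity check.

Validation is thin and findings differ between laboratories. We will therefore first confirm that unsonicated regions stay flat and use the sectioned brains to check the downturn's meaning and calibrate the cutoff.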